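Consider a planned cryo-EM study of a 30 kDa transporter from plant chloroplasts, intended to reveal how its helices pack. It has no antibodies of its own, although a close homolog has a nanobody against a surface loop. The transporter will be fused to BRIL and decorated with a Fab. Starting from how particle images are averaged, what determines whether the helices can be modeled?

Averaging sharpens whatever stays fixed relative to the features driving alignment. A bulky attachment can therefore become sharp while its passenger smears. This probably explains why designed BRIL fusion leaves human MTCH2 unmodelable, whereas a relative's grafted nanobody epitope makes it buildable. Transfer to plant transporters is untested but reasonable. If yours stays blurred after target-masked refinement, replace a matching, poorly conserved, mutation-tolerant loop with the homolog's before revisiting linkers. Add the nanobody, adapted for NabFab, then NabFab and anti-Fab nanobody. Look for retained transport and four coeluting components, redesign if either fails, and otherwise freeze that complex.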